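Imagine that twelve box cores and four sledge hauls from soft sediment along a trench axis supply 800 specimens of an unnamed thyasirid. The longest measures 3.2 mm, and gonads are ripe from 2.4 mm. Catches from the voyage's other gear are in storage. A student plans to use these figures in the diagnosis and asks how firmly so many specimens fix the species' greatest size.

Let p be the fraction of animals that are large, and let r be their chance of collection relative to small ones. Their expected share of the catch is q = rp/(rp + 1 − p). For n independent specimens, the chance of seeing none is (1 − q)^n. Finding none among 800 puts q below roughly 3/800 at 95% confidence, and patchiness weakens even that bound.

This constrains the catch alone. A tiny q could reflect absence, rarity or a low r, perhaps through deep burrowing. If r is zero, no n helps. Cores and sledges can in fact miss large, differently shaped trench thyasirids. Ripeness supplies no upper bound either, since growth can follow maturity.

The useful move is therefore to change the sampling. Deep-digging, sediment-rich trawls can recover large shells, though evidence of their advantage is slender. The student should sort any in storage, compare maxima by gear with related species included, and try prodissoconchs or DNA on larger shells.

Confirmed larger shells require a revised diagnosis. Many specimens with the same limit in such hauls from several sites justify "minute". Otherwise, the student should publish 3.2 mm as the maximum examined, with full-grown size and form unconfirmed.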